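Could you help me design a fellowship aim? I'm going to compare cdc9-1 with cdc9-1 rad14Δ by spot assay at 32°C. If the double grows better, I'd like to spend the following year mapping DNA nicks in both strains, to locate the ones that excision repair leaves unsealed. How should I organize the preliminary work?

Put a ligase blot ahead of any mapping. This double mutant is known to retain ligase at restrictive temperature, so fewer nicks could simply mean better sealing. Remaking the strain is no safeguard, as retention can recur.

Dissect fresh tetrads, allow three to five days at 25°C or 30°C, and keep the isolates you score. Grow them with wild type and cdc9-1 to mid-log at 25°C, then give separate portions three hours at 32°C and 35°C. Blot for Cdc9 and a loading control.

Build cdc9-1 rad2Δ alongside. Avoid RAD1 and RAD10 for this purpose, because they also serve recombination. Expect no rescue from RAD2 loss, which counts against your premise.

The reason for the retained ligase is still open. To learn whether rescue depends on the deletion, I'd start with RAD14 add-back, a backcross and sequencing of cdc9-1.

Commit to the mapping aim only if ligase remains depleted, a second pathway deletion rescues and add-back cancels the rescue. If the double has extra ligase, describe the rescue as associated with restored protein and rewrite the aim around that.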